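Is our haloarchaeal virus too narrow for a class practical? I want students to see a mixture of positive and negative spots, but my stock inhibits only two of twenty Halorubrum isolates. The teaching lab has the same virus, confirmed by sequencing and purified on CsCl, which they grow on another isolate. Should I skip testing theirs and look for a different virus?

Test theirs first. In phages, changing the producing strain can move spot range severalfold, even from about 10% to 70% of a panel. Identical genomes, CsCl purification and matching host restriction-modification genes do not rule this out, possibly because hosts methylate viral DNA differently. The evidence is slim, and that magnitude may not carry over to archaea, especially if resistant isolates lack receptors. Grow the virus on both hosts and spot equal titres side by side in triplicate. Use whichever producer suits the practical, and check for plaques before calling the zones infections.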